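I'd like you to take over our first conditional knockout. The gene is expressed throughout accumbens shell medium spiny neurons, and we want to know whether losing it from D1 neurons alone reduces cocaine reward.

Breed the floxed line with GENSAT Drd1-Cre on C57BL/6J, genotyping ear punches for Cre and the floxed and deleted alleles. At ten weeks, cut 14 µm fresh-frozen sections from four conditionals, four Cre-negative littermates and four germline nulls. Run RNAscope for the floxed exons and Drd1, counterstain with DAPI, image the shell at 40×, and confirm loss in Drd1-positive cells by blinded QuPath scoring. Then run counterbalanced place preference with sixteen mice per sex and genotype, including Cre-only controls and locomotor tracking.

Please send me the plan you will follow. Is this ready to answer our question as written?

Our question requires the gene to be lost from D1 neurons, retained in their neighbours, and tested where reward has room to fall. Timing looks comfortable, because Drd1-Cre is active weeks before testing and most proteins turn over in days. Germline recombination could turn the conditional into a body-wide deletion, but genotyping ear punches for the deleted allele should catch that. A short floxed region might give weak RNAscope signal, but Cre-negative littermates and nulls will show whether the probe separates expression from background.

Next we can consider the cells being counted. Roughly half of shell medium spiny neurons express Drd1, and their bodies are about 10 to 15 µm across, similar to the section thickness. Overlapping neighbours will contribute some stray dots, but that should not conceal a large loss. The more important gap is that scoring only Drd1-positive cells gives the same answer whether deletion affects half the neurons or all of them. Even brief developmental Cre expression deletes permanently, and an ear punch cannot reveal recombination confined to the brain. The neighbours we need are already in our images.

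Place preference also has a ceiling. It tends to flatten at roughly 10 to 20 mg/kg cocaine, so a mouse with half the normal sensitivity could look normal at a high dose. Cre-only controls cover transgene effects, and tracking addresses altered movement. The driver also acts outside the shell, which is acceptable because we are asking about D1 neurons, provided our conclusion stays at that level.

I will follow your breeding, genotyping, ten-week histology and counterbalanced preference design with two additions. Before starting behaviour, I will score Drd1-negative neurons in the same images and require target signal comparable to that in Cre-negative littermates. I will also condition with a submaximal cocaine dose, roughly 5 to 7.5 mg/kg. With the risks of unnoticed broader deletion and saturated preference reduced, I am fairly confident that the experiment will answer our question.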